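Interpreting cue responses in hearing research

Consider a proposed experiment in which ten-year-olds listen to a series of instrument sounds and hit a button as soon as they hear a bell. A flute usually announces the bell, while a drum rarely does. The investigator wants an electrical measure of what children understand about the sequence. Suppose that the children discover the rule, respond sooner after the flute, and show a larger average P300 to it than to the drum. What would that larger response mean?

It need not measure understanding apart from performance. In young adults who know the predictive cue in speeded visual tasks, the enhancement can go undetected after matching response times, yet emerge between fast and slow trials with that cue. Evidence differs among laboratories, and for children hearing sounds the pattern is a possibility to check.

Select late trials from children who can put the rule into words. Use one test and one measurement window throughout, adapting the adult parieto-occipital window of 300–600 ms if necessary. For each child, pair flute and drum trials differing in response time by less than 5 ms, then 10 and 15 ms. Compare the fastest and slowest thirds of flute trials as well.

The essential safeguard is an equally small unmatched sample from the same children, compared using confidence intervals. If it also loses the effect, the matched disappearance is uninterpretable.

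An effect that withstands matching carries cue information beyond speed. When only matching clearly diminishes it, and faster trials have larger P300s, link it to performance and judge understanding from the children's answers.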